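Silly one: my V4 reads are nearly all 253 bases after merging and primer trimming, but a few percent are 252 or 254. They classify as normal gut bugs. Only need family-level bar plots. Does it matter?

No, it doesn't matter. The V4 region naturally varies a little in length between bacteria, so mostly 253 bases with a few percent at 252 or 254 is just what good gut data look like.

Keep them all, since filtering to exactly 253 would selectively remove real taxa. If you want a length filter, 250 to 256 is a sensible window. Then collapse to family, convert to relative abundance and make your plots.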